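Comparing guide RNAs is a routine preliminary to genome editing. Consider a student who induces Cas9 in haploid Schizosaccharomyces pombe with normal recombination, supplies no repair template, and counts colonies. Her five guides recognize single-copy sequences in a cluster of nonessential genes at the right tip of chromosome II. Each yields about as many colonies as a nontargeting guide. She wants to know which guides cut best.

Colony counts measure cutting only where a break kills. Near a dispensable chromosome end, nearly every cut cell can live. The tip is lost, degradation travels inward, sometimes about 20 kb, and a repeat recombines with a similarly oriented copy at another end. Unique target sequence does not prevent this, and healing removes the target.

The student should first confirm that no essential gene lies distal to her targets, then search inward to the first essential gene for repeats shared with chromosome ends. Because her targets cannot move, she should change the readout.

She inserts a marker distal to all five targets, induces without selecting for it, recovers colonies on noninducing medium, and replica-plates. Each guide's score is the fraction of colonies losing the marker minus the uninduced fraction. PCR must confirm loss, because subtelomeric markers can be silenced. If scores saturate, she shortens induction.

This ranking follows from a mechanism documented at one locus with I-SceI. She should validate it by early quantitative PCR across each target, normalized to an uncut locus.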